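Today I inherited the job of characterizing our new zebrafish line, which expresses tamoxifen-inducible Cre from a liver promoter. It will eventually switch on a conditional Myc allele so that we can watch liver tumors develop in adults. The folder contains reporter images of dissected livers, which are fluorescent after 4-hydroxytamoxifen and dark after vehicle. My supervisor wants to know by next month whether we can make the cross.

These pictures only tell me about liver. Excision is irreversible, and a few stray cells elsewhere could become a large population once Myc is driving them.

The cautionary case is the Pax8rtTA;TetOCre mouse. Its oviduct looks tight without doxycycline, yet its thymic epithelium recombines anyway, and RB family inactivation turns that into lethal thymic enlargement. Sampling by promoter alone would never catch it. I don't know that our fish do anything similar, so I have to look.

I'll write down where the promoter is active, any reported stray activity, and where Myc could cause disease. Myc can drive leukemia in zebrafish, which adds thymus and kidney marrow. Then I'll section the same organs from induced and never-induced siblings of equal age. The never-induced fish matter most, because only they reveal what happens without drug. I'll use lineage markers and calculate the labeled fraction within each cell type, so that plentiful neighbors can't hide a rare population.

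Healthy reporter fish won't reassure me, since they lack the oncogene. Signal in a vulnerable organ means a small Myc cross first, with and without induction, followed to our planned endpoint beside Cre-negative siblings.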